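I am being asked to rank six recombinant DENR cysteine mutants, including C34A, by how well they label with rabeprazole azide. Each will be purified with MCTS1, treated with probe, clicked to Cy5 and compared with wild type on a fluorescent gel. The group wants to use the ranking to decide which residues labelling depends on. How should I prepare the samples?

The ranking needs a solid wild-type reference, and probe alone will give me a faint, spread-out band plus signal on MCTS1. Removing a cysteine could also alter dye background, because DBCO–Cy5 reacts with free thiols. I could mistake that for altered labelling.

So I need N-ethylmaleimide (NEM). It feels wrong to put a cysteine blocker beside a cysteine probe, and in live cells I would add it afterwards. But the zinc site in the purified complex still labels, and DENR comes out brighter and cleaner, as far as inspecting gels can tell.

I'll use 1 mM NEM with 2 µM probe for 10 minutes at room temperature, then 1 µM dye for 2 hours, and load equal protein without reductant. Every variant gets a dye-only lane. Zinc-deficient C34A should be nearly blank, so a dark lane may mean a lost zinc site and needn't identify the attachment residue.

I don't know that simultaneous addition is better than quenching right after labelling, so I'll try both on wild type first. The whole panel gets early NEM if that band is stronger and cleaner, and the prompt quench otherwise.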